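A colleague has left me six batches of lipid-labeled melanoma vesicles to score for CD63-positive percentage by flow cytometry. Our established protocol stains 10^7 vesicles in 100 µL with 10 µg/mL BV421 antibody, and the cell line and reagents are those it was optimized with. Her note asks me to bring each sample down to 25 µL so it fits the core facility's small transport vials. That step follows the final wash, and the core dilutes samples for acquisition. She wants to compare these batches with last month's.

The 25 µL figure makes me pause. When the same number of vesicles is incubated at the same antibody concentration in a quarter of the volume, CD63 positivity can fall about fourfold, and doubling the antibody may not restore it. But that concerns the volume in which antibody binds. Here the reduction comes after the final wash, when labeling is over. Incubation volume, vesicle input and antibody dose all match last month's, so I have no reason to optimize again. I'll run the usual protocol.

1. I'll count each batch and put 10^7 vesicles in a final 100 µL with CD63 antibody at 10 µg/mL. Concentration times volume gives 1,000 ng per tube, or 6 µg for the six batches.
2. Alongside them I'll prepare isotype controls at the same concentration and an antibody-only tube, all to be handled like the samples.
3. I'll incubate everything for 45 minutes at room temperature, mixing in the dark.
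4. I'll wash away free antibody on a 300 kDa filter, bring each sample to 25 µL as requested, and send the vials over protected from light.
5. At the core, we'll dilute as usual and trigger on the lipid dye. We'll keep aborted events below 5% and check that counts fall in proportion across a dilution series.
6. I'll set the positive gate from the isotypes, then confirm that positive events are rare in the antibody-only tube and vanish from a stained aliquot treated with detergent.
7. For each batch, I'll divide CD63-positive vesicle events by all fluorescent vesicle events and multiply by 100.

Provided those routine controls pass, I can put the percentages directly beside last month's. I'll describe them, as always, as the fraction detected under our standard staining conditions. The smaller vials call for no correction and no extra experiment.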